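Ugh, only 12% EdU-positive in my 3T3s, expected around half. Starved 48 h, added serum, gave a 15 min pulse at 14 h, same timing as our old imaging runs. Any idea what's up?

My best bet is that your pulse caught the front of the S phase wave. 3T3s typically start entering around 12 to 14 h after serum and peak nearer 16 to 20 h, so a small delay can turn 50% into 12%. Check what the old runs measured, too, since continuous labelling or a clock started at acquisition could give a higher number at "14 h".

Your existing sample should help separate the main possibilities, in order of likelihood:

- If the positives are bright and mostly near 2N by integrated DAPI, the cells were probably just entering S. Moving the pulse to about 18 h should fix it.
- If the cultures were crowded or looked ragged, many cells may never have re-entered. Starve at 30 to 40% confluence in 0.2 to 0.5% serum, then release into fresh, warm medium with 10%. A changed serum lot or high passage number can also weaken the response.
- If the positives are dim and merge into background, suspect labelling or detection. Use 10 µM EdU for 30 min and make the click mix just before use, with fresh ascorbate or buffer additive, because it oxidises readily.

Next time, pulse separate wells at 12, 14, 16, 18, 20 and 22 h. Staggering the serum additions lets you label and fix everything together. Include one well with 1 to 2 µM EdU from release to 24 h, one left starved, and one growing asynchronously, which should be roughly 30 to 50% positive after a pulse.

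A weak asynchronous control points to the staining. If that control is fine and the continuous well is mostly positive, the release worked and you can use whichever pulse time peaks. If the continuous well is low too, thaw an earlier vial and try another serum lot.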